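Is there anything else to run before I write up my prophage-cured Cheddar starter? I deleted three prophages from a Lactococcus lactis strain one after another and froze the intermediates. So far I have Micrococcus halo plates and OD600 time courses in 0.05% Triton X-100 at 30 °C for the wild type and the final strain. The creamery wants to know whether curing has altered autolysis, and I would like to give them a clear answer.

Yes, you still need to compare them at 37 °C with the Triton left out. Both of your assays can come out even for strains that really differ. Halos mainly reflect hydrolase activity, and detergent disrupts the membrane, where the difference might lie. Warming gets lysis moving without detergent, which matters because plain buffer at 30 °C is often too sluggish to be informative.

I would set it up as a two-by-two experiment. Take three or more independently grown cultures of each strain at approximately OD600 0.6. Centrifuge at 4 °C and 5,000 × g for 15 minutes, rinse once with 50 mM potassium phosphate (pH 7.0), and bring them to approximately 0.7 in that buffer. Load every culture with and without 0.05% Triton on each of two plates, one held at 30 °C and one at 37 °C. If you must trim, cut things like heat-killed wells and leave the 37 °C pair alone.

Measure OD600 every quarter of an hour, and don't stop on schedule if the readings have hardly fallen. After blank correction, percent lysis at time t is 100 × (1 − ODt/OD0). Only compare wild type and cured cells under identical conditions. Believe a gap when it stands clear of the variation among cultures and shows up again on another day. Don't assume that losing phage lysins must slow lysis, because prophages can be protective too.

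A detergent-free difference that disappears in Triton, with similar halos, would make me suspect the membrane. If Triton leaves it intact, look first at autolysins or the cell wall. Next, thaw your intermediates and test them in the condition that worked, to see which deletion brings the change. Reintroduce that prophage to rule out a stray mutation from curing.

Be cautious with the creamery. This behaviour has been described in just one strain family, with no established mechanism or typical size, and only a cheesemaking test will show whether a buffer result holds during ripening.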